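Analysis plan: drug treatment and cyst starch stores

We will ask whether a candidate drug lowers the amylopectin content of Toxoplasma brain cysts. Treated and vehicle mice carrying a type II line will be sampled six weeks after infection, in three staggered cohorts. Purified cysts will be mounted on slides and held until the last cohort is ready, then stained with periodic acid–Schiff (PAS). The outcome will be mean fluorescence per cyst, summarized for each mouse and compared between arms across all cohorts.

Preservation will be specified in advance because it affects the outcome. In purified mouse brain cysts of one type II line, three to eight weeks after infection, fixation and storage in methanol at −20 °C give weaker PAS fluorescence than paraformaldehyde followed by cold buffer, although the overall trend over infection survives. An arm containing more methanol slides could therefore appear depleted even if the drug did nothing.

Why is the signal weaker? The cause is unknown, since the procedures differ in fixative, storage liquid and temperature, and batch differences have not been excluded. Our choice does not depend on the answer, because the arms need identical handling under any of these explanations.

All slides will receive 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and then wait in PBS at 4 °C. They will be stained together and imaged at one unsaturated exposure. Preservation will be recorded for every slide, and any slide put into methanol will be left out of the pooled treatment comparison.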